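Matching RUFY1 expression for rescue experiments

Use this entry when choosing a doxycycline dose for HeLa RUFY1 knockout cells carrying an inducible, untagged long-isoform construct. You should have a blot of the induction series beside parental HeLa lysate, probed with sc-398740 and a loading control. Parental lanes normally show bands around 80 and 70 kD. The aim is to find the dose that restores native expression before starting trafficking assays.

A band can match an isoform's mass and still belong to another protein. In HeLa, the 70 kD band seen with sc-398740 withstands RUFY1 knockdown, whereas the 80 kD band responds as genuine RUFY1 should.

1. Compare parental cells with the original knockout first. Validation of this antibody is limited, so confirm that your lot loses the upper band and retains the lower.
2. Enclose only the 80 kD band, and sample background clear of both bands. Counting the non-specific signal pushes every ratio toward one, so unsuitable doses seem close to native expression.
3. Compute area × (band mean − background mean) on a bright-band image, and divide by the loading signal to correct for unequal input.
4. Divide by the parental mean from that membrane, and select the dose nearest one. Too little protein could make a working construct appear unable to rescue.
5. Document the match as long-isoform RUFY1. Total RUFY1 has not been measured, and assessing it requires an antibody shown to detect both isoforms specifically.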